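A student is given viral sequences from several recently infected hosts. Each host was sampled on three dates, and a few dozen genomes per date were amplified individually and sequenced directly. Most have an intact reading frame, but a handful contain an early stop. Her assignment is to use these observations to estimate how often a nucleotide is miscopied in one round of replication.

Question 1. What should she examine before counting anything?

She should screen for APOBEC3 editing by looking for surplus guanine-to-adenine changes at tryptophan codons in the enzymes' preferred contexts. Editing can generate identical stops independently even in small samples. If it is present, its targets need a separate rate, with repeats collapsed only on evidence of shared ancestry. Elsewhere, she compares genomes with their founder lineage's consensus and records each single-base stop's host, lineage, date, position and substitution.

Question 2. Suppose an unedited stop appears in one host twice on the first date and once on each later date. How many mutations does it represent?

It most likely represents one. Answering four assumes that stops are always lethal, yet defective genomes can be propagated, probably with proteins from intact neighbours in the cell. Answering three removes duplicates within samples but overlooks persistence between them. She must pool dates within each host before grouping by position and substitution. A match in another host, or one clearly arising in another founder lineage, is an additional event. Shared linked mutations outside hotspots strengthen the case for descent, whereas appearance in many hosts points to a hotspot or artifact.

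Question 3. How does she calculate and defend the rate?

Assuming equally likely substitutions, she uses μ = 3N/T with an exact Poisson interval. N counts events, and T sums the possible stop-creating substitutions over all scored genomes, including identical ones.

She then estimates chance matches as R × n(n−1)/2 × (μ/3)², for n genomes per host with R possibilities each. Taking n = 90, R = 400 and μ = 0.00003 gives about 0.00016, which justifies collapsing. Deep sequencing could change that conclusion.

Her report includes the repeats, the uncollapsed rate and ideally another estimator, because inherited stops seen only once and reverse transcription errors probably still raise her result.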